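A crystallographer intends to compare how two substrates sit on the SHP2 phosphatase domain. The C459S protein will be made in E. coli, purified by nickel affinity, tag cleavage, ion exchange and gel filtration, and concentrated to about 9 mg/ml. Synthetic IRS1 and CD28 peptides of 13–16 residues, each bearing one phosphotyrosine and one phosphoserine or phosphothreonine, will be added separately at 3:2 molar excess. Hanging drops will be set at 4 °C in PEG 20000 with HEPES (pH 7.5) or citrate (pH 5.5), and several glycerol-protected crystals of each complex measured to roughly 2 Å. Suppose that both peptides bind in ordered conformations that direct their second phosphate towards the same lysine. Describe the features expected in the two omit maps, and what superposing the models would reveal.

I first wonder whether both phosphates will survive crystallisation. C459S lacks the catalytic nucleophile, three chromatographic steps should leave little contaminating phosphatase, and these phosphoesters are stable at 4 °C at either pH. A large share would have to be hydrolysed to erase the density, which seems unlikely.

Next I consider occupancy, since citrate could compete for cationic sites. The protein is at roughly 0.25 mM and the peptide at roughly 0.4 mM before mixing, which should suffice for micromolar binding. Given the ordered binding supposed here, competition might weaken the second phosphate's density but should not change the interpretation.

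I therefore expect each omit map to show continuous density for the central peptide residues, with a strong tetrahedral phosphotyrosine peak in the catalytic pocket, cradled by the P-loop around Ser459 and Arg465. A second, probably somewhat weaker phosphate peak should connect to the serine or threonine side chain, with an oxygen roughly 2.7–3.5 Å from the lysine's amino nitrogen. The peptide ends will probably fade out.

On superposing the phosphatase domains, I expect nearly coincident phosphotyrosines and second phosphates converging on the same lysine, although the intervening backbones and side chains may differ. That would support a shared recognition site, whose energetic contribution could be tested by mutating the lysine.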